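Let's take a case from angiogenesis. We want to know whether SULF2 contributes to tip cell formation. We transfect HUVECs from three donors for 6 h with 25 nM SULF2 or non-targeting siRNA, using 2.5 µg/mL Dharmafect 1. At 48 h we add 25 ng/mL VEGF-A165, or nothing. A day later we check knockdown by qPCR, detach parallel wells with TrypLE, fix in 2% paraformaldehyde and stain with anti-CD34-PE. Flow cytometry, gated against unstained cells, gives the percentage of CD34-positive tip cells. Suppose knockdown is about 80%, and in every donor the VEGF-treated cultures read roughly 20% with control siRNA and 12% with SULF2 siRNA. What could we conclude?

I'll follow a CD34-positive cell to the cytometer. In the well, it can persist, lose CD34, die or be outnumbered. Could division or death explain the drop? Going from 20% to 12% requires roughly 1.8-fold extra expansion of the negative cells, or selective loss of about 45% of the positive ones. Nearly a whole extra doubling is unlikely from reducing an enzyme that tunes growth factor availability. Selective death could be inconspicuous, being only about 9% of all cells, but I have no particular reason to expect it, and transfection toxicity is shared with the control. Counting cells and staining for death, floaters included, would check this.

Next come detachment, fixation and gating. Some cells or epitope could be lost, but both arms receive identical handling, and I see no reason for a near-halving in just one.

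I would conclude that SULF2 probably helps generate or maintain the CD34-positive tip phenotype in VEGF-treated HUVECs, since knockdown lowers that fraction by about 40% in all three donors. The unstimulated wells will tell me whether it affects the VEGF-induced rise or the baseline too. An independent siRNA would secure the attribution, and a sprouting assay would extend it to tip cell behaviour.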